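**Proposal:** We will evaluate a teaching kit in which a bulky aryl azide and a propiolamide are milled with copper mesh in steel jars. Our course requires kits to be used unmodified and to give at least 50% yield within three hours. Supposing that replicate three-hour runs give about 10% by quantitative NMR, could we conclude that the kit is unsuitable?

**Review:** A single early cutoff often hides a response that is merely late, as when mice with mild nerve disease look normal during seconds of tail suspension and draw their hindlimbs together only after minutes. Your runs may well understate this chemistry too, because hindered pairs on mesh can yield several times more with sodium ascorbate and eight hours of milling.

That would mislead you only if you were asking what mesh can eventually achieve. Your course fixes both the recipe and the time, so a better yield under other conditions cannot change the decision. Run the evaluation as written, and if it gives that result, reject the kit for this course.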